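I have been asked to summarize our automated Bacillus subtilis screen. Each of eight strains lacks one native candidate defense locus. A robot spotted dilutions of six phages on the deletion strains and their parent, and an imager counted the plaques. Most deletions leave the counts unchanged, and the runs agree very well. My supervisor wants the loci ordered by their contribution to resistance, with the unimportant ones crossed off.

What does the imager actually count? It scores a plaque whether each infection released plenty of progeny or just enough. Deleting a locus could raise yield severalfold without adding any plaques, and the robot would repeat that miss faithfully. Before crossing anything off, I need phage multiplication in liquid for every strain-phage pair, where yield differences compound over cycles.

I will check that the strains grow equally, match exponential cultures in deep-well blocks, and add 0.005 phage per cell. Cell-free wells will give the input. A pilot around three hours will find when the deletion strains, my undefended controls, have amplified phage at least a hundredfold without reaching a plateau. Then I will remove the cells and have the robot titer everything on one permissive, defense-free host.

With R as output divided by input, each locus contributes log10(R deletion / R parent). I will rank within each phage, using means and uncertainties from three biological replicates.

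Liquid may show stronger and more repeatable protection, but that evidence comes from one family in enteric bacteria. I will put both readouts side by side to see whether it holds in Bacillus.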